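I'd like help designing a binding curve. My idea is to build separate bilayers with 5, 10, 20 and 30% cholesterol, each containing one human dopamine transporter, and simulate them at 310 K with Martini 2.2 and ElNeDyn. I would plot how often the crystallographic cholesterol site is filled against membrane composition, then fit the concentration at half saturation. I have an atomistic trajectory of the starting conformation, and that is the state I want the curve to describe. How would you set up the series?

A quick fit could give you a midpoint for a different side-chain arrangement from the one you intend. In monoamine transporters run with Martini 2.2 and ElNeDyn alone, a core-facing tyrosine swings into the membrane, and cholesterol binding at this site changes considerably. Yours is Y274, and any point on your curve could mix its two orientations.

1. Map the atomistic structure to beads. Choose a core backbone bead that Y274 points toward, and call its distance from the outermost tyrosine bead x₀.

2. Measure the standard deviation, σ, of the equivalent distance in your atomistic trajectory.

3. Hold the tyrosine inward. The first thing to try is V = ½k(x − x₀)² on that distance, which leaves the protein free to tilt and diffuse. Begin with k ≈ RT/σ², or about 1000 kJ/mol/nm² if σ is 0.05 nm.

4. Use the same restraint at every composition, throughout equilibration and production.

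5. Plot the distance for every run, because a steady backbone does not prove that the ring stayed in place. Adjust k to reproduce the atomistic orientation, never to improve the fit.

6. Repeat the series without the restraint, and fit the two sets separately.

With the tyrosine held inward, this site is occupied roughly half the time or more at 20% cholesterol. Do not treat that as a target.

The scientist replied, "Can I count on this to give me the right midpoint?"

The expert answered, "No. You can verify that the spring holds the orientation, but experiments back the site's existence without establishing that these occupancies are accurate. Run both series, give the restrained midpoint as the model's estimate for the core-facing state, and publish the unrestrained curve beside it."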